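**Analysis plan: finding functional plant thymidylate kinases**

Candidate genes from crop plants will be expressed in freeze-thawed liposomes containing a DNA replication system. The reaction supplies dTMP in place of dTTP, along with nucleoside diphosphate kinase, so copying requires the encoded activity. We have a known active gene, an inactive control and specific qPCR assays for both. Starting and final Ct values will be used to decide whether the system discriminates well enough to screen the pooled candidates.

The obvious analysis would compare the two controls in separate tubes using standard phospholipids. That could overstate discrimination, because in a pool, thymidine nucleotides may leave producing liposomes and support inactive genes elsewhere. Neither their charge nor single-template loading rules this out.

**Membranes.** The starting formulation will be DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%, since cholesterol lowers permeability. A cholesterol-free version will serve as the reference.

**Primary comparison.** Each control will be encapsulated separately. Replicates will be incubated alone and combined 1:1 after the last thaw, with DNase outside.

**Calculation.** Amplification is A = E^(Ct_start − Ct_end), where E is the assay's amplification factor per cycle. A higher inactive A in the combined sample than alone will indicate cross-feeding. Enrichment is A_active/A_inactive within the combined sample.

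**Decision.** We will adopt the membrane with the highest enrichment that leaves enough active DNA to recover, then verify it with premixed templates before screening.

**Limits.** Support for this formulation comes from a different kinase, with leakage inferred indirectly. Suppression may be partial and the best cholesterol fraction is unknown, so our own comparison will govern the choice.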